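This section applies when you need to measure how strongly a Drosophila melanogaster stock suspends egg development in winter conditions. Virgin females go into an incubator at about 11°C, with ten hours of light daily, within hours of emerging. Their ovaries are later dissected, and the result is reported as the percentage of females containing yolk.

1. Set up dissections for weeks 0, 1, 2, 3, 4, 6 and 9, because arrest does not deepen steadily. About half the females may make yolk in the first fortnight. Incidence bottoms out near week three, then climbs back to about half by weeks six to nine despite the cold. One convenient endpoint can miss deep arrest entirely.

2. Find each stock's own minimum, and follow mutants alongside their background. The expected figures come from one laboratory, and some strains arrest much less deeply.

3. Allow at least four independent vials of ten per date. Even this leaves a 95% margin of around 15 points near 50%, before vial variation.

4. Call any chamber at stage 8 or later positive. Note the highest stage and degeneration too, since one chamber decides the call.

5. Verify scoring with newly emerged females, which should lack yolk, and females held a week at 25°C, which should all contain it.

6. Rewarm spare flies at week three to confirm reversibility. Some mature eggs should form within a week.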